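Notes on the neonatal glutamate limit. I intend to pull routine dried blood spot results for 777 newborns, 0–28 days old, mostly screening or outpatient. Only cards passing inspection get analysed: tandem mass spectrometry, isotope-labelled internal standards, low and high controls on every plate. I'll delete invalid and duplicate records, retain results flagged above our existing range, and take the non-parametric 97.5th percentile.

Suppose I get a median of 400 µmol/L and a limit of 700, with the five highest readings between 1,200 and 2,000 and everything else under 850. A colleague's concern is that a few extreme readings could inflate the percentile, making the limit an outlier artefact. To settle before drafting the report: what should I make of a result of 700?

Let's count how many readings it takes to control this percentile. Its rank is 0.975 × 778, or about 759, so we are reading roughly the nineteenth value from the top. We have only five extremes, and their magnitude never enters the calculation. They could all be 900 or 9,000 and we would still get 700.

They do occupy ranks, so let's remove them. With 772 results, we read about rank 754, five places lower. Around fourteen values lie between 700 and 850, averaging roughly 10 µmol/L apart and probably closer near 700. We would therefore expect a fall of roughly 20 to 50 µmol/L. Beside that, ordinary sampling uncertainty is about seven ranks either way for a 90% interval, so the shift is within the estimate's existing imprecision. Keeping the flagged results is also sensible, since dropping them would force the new limit beneath the old one.

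We can take 700 µmol/L as a sound upper reference limit for this population and method, set by the main distribution's tail. We should report it with its confidence interval, show the recalculation without the five to answer the colleague, and review those five separately for clinical or specimen explanations.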